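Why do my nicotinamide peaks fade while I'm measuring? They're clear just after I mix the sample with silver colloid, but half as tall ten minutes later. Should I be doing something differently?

Most likely the colloid is still aggregating. Small clusters enhance strongly, but then grow and settle out of the beam. Measure at a fixed time after mixing, say one minute, for every sample and standard. If you add salt, try halving it to slow the process.

The other main possibility is laser heating or damage, especially with a tightly focused beam. To tell them apart, prepare a second sample, leave it unilluminated for ten minutes, then measure it. If it has also faded, suspect aggregation, particularly if it looks greyer or remixing brings some signal back. If it stays strong, cut the power to about a quarter or stir while measuring.

Should you need longer runs, use a deuterated nicotinamide internal standard to compensate for the drift.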